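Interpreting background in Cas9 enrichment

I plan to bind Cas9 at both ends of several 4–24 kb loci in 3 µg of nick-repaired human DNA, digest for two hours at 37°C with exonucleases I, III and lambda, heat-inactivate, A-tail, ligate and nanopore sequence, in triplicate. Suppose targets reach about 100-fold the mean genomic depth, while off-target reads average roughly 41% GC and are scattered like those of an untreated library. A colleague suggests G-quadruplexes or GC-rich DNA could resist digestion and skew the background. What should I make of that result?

Your colleague's mechanism is chemically reasonable. Quadruplexes can impede exonucleases, particularly exonuclease I on single-stranded DNA, and GC-rich duplex can slow digestion. For this to shape your background, however, protected fragments would have to supply a substantial share of the off-target reads. You would then expect elevated GC content and recurring pile-ups at CpG islands, G-rich repeats and similar sites.

You see neither. About 41% GC is the human genome average. That figure alone could conceal short resistant motifs within long reads, but the scatter matching an untreated library argues against that too. A few structured sites may survive preferentially, yet they evidently contribute too little to alter the overall pattern.

Nor does abundant background imply a special resistance mechanism. As a rough illustration, 100 kb of targets at 100-fold depth yields the equivalent of 10 Mb against a 3,100 Mb genome, so more than 99% of sequenced bases would still be off target. Exonucleases work from ends, and incomplete digestion of long genomic molecules can readily leave that much DNA without much regard to sequence.

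I would read this as successful enrichment of about 100-fold over an essentially random genomic background, most likely left by incomplete digestion. There is no sign that quadruplexes or GC content meaningfully skew it, and you need not change the protocol or correct the analysis on that account.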